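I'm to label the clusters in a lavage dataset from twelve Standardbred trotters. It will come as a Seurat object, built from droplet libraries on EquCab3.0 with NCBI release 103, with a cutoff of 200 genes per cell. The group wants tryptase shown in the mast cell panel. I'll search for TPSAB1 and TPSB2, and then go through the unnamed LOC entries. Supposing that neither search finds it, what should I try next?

Both searches assume that a gene has either the right name or none. An imperfect annotation allows a third possibility, that it has some other gene's name. Its counts would then be in full view, under a heading I'd never think to type.

For this reference there is a specific suspect, since tryptase appears to be annotated as RET. If I went straight to loosening filters or blaming dropout, I could write off one of the strongest markers while believing that these cells make a receptor kinase.

So I'll reverse the search. I'll establish the mast cell cluster from MS4A2, FCER1A, HPGDS and GATA2, order its markers by fold change, and read down for names that don't belong, checking RET first. Then I'll translate the candidate. About 275 residues would fit tryptase, and about 1,100 the kinase. I'll also want a close alignment to human tryptases with all three catalytic residues present, and a violin plot placing expression in the mast cells. If those agree, the panel gets the label "tryptase (annotated as RET)".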